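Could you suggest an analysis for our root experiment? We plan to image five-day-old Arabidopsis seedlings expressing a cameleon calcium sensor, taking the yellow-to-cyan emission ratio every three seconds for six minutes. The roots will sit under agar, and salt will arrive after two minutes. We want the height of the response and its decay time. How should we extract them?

Start with the fact that you are dividing two signals which both age during the measurement. Division removes a shared disturbance only when it affects each by the same proportion. In urine analysis, for instance, correcting for dilution makes a compound seem to increase if its reading fails to fall as the urine thins.

Your cyan channel is the correcting signal, and yellow need not keep pace with it under illumination. If yellow dims faster, the ratio will slide down, and you will underestimate the peak and credit the roots with overly quick recovery. A rising ratio would do the opposite.

Unequal fading is an established problem for the 340/380 ratio of the calcium dye Fura-2. For your sensor, treat it as a suspicion and test it with mock-treated roots under identical lighting. If their drift matters beside your smallest response, borrow the Fura-2 remedy. In each recording, fit D(t) = a·exp(−bt) to the 40 frames before salt, leaving the sign of b free. Omit the ending, because calcium may not have settled. Extrapolate and multiply the ratio by D(0)/D(t), which should keep mock traces flat throughout. Then subtract the baseline and measure height and decay.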